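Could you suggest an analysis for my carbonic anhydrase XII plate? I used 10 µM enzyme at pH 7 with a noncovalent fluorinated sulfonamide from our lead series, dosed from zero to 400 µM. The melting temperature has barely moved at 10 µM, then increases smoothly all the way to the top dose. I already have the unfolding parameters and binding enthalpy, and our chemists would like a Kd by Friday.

A quick whole-curve fit would make binding look too weak if Tm had jumped at one equivalent and then stayed level. Picomolar inhibitors can do that, possibly because they leave slowly, and I would then anchor the model at the first saturated dose. Your shift is tiny at one equivalent and grows with excess compound, which is ordinary equilibrium behavior.

Use every concentration in the standard ligand-depletion fit. Hold protein concentration, unfolding parameters and binding enthalpy fixed, inspect the residuals, and send the chemists Kd with its temperature and pH.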